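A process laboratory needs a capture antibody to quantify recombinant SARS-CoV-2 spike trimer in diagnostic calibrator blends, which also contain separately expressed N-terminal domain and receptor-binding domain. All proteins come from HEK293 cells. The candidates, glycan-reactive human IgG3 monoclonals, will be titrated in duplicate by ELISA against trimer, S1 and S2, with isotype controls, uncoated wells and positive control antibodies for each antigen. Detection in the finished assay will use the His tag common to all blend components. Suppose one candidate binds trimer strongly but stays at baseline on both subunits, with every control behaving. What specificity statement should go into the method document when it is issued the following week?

Binding to a trimer but to neither subunit is conventionally read as evidence of a quaternary epitope, and a negative result on S1 is taken to cover the domains within it. That reasoning comes from antibodies to protein surfaces, where a fragment carries the same sequence however it is expressed. These candidates recognise glycans, whose structures depend on how accessible each site is to processing enzymes. Trimer, S1, N-terminal domain and receptor-binding domain can therefore carry different glycans at the same residue, even when all come from HEK293 cells.

The controls dispose of the simpler explanations. Positive control antibodies show that both subunits coated the plate, while isotype controls and uncoated wells argue against general stickiness. None shows that S1 carries the same glycans as the two separately expressed domains, and neither domain has been tested.

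The trimer may simply retain more underprocessed glycans, or present them densely enough for both antibody arms to engage. The free domains might well lack such a pattern, but the heavily glycosylated N-terminal domain in particular could present a recognisable one. Format matters too, because a dense layer of capture antibody meeting soluble antigen offers different opportunities for multivalent binding than a coated antigen does.

Any such binding would go straight into the result. Every component bears the His tag, so detection adds no selectivity, and captured domain would be reported as trimer. Measuring this takes one plate and proteins already on hand, which fits within the week.

Before issue, run the candidate in the finished capture format against the production lots of each domain, alone and added to a fixed amount of trimer, up to their highest blend concentrations. If the domains alone stay at baseline and trimer recovery is within tolerance, the document should state: "Detects spike trimer, with no detectable binding to coated S1 or S2 and no interference from the tested N-terminal and receptor-binding domain lots at the stated concentrations; epitope not established." If either domain gives signal or shifts recovery, choose another capture antibody.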